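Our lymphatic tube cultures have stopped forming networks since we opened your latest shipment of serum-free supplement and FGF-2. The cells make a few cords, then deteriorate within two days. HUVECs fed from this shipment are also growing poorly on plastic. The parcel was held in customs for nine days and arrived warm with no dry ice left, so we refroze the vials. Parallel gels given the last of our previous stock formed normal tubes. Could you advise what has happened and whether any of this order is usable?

The supplement, the FGF-2 or both most likely lost activity during the warm customs delay. Normal tubes with your previous stock and poor HUVEC growth both point to this shipment. Refreezing cannot restore activity, so please don't use either product, even at a higher dose.

Please send us the order and lot numbers, tracking record and any packaging photos so that we can pursue replacement, ideally with advance customs paperwork and dry ice replenishment. List any other items too, as those stored at room temperature should be usable.

Meanwhile, discard medium made from these vials and save any old stock for essential cultures. Your usual serum-containing medium with locally sourced FGF-2 can maintain the cells. Restart experiments from unaffected cells, and test the replacement on a few gels first.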